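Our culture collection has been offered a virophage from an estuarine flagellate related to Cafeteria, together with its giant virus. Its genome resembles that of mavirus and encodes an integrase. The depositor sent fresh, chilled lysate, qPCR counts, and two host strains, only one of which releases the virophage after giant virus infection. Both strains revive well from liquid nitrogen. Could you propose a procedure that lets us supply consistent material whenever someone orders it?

Make your master stock a frozen cell clone with the virophage in its genome. Frozen lysate is risky because mavirus-like particles reportedly do not survive freezing, while the producing strain may give customers a different mixture each time.

This requires both integration and reactivation, which an integrase gene does not prove. Treat these Cafeteria settings as starting values.

1. Hold the lysate at 4 °C and start within two weeks. Filter twice at 0.22 µm, since one pass leaves giant virus behind.
2. Expose the nonproducing strain to a range of doses. Add no giant virus, as it would kill the cells you need.
3. For one week, move 1 ml into 20 ml of fresh medium on alternate days.
4. Wash the cells and quantify virophage polymerase B against a host gene. Integrase primers may also detect inactive remnants. Calculate copies per genome as 2^(−ΔΔCt) against a one-copy calibrator, or use standard curves.
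5. Select a culture at 0.1–0.3 copies per genome, where most carriers should have a single copy.
6. Fill several 96-well plates at 0.3 cells per 200 µl well. Screen after a week, expecting a few positives per plate.
7. Cryopreserve these and the unmodified strain. Refrigerate the giant virus and propagate it every few months.
8. For an order, expand a clone to about 7 × 10⁵ cells/ml and add giant virus at a multiplicity of infection (MOI) of 0.01–0.1. At 90% mortality or more, filter twice and count DNase-resistant genomes, which can exceed infectious particles five- to tenfold.
9. Boost the small harvest once in unmodified cells, using virophage at MOI 0.01 or below and giant virus at 0.1. Excess virophage suppresses the virus it depends on. Harvest the same way and ship chilled for use within two weeks.

Before listing the deposit, recover a frozen vial with replicate inductions and an infected unmodified control. Sequence the product and verify that it grows only with giant virus. Freezing damage is poorly documented and may not apply to your isolate, so also compare growth from thawed and chilled particles. Retest the bank periodically, as its lifespan is unknown.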